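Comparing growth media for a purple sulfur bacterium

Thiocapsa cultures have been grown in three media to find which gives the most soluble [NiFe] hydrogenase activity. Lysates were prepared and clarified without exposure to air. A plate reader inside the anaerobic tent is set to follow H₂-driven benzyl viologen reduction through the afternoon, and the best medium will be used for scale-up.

Clarified lysate usually goes straight into the wells, but excluding air does not guarantee that its hydrogenase stays active. Cyanobacterial extracts handled this way can run at about half speed and stop early, and a similar loss could distort your ranking.

Remove small molecules first, then supply a thiol. Inside the tent, pass 0.5 mL of lysate over a 5 mL desalting column prewashed with 25 mL of anoxic buffer, recovering about 2.5 mL. Quantify protein afterward, and bring the sample to 0.5 mg/mL protein and 2.5 mM reduced glutathione. Make the glutathione fresh, since its oxidized form depresses rates.

Start each well with one part extract to ten parts H₂-equilibrated mix, for 1 mM dye. Follow 545 nm for about 200 minutes, and compare the steepest 30-minute slopes per milligram alongside early and late rates.

Whether this helps Thiocapsa is unknown. Before screening, split one lysate among no treatment, column only, and column plus glutathione, and include a thiol-only blank. Apply whichever preparation best sustains activity to every culture.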